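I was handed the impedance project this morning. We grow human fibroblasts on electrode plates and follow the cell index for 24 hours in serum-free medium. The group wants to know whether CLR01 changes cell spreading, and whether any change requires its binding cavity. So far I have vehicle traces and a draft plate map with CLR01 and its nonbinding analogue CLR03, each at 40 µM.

A quick subtraction could mistake damage in the CLR03 wells for better spreading with CLR01, since impedance depends on healthy, attached cells. In these conditions, CLR03 can lower viability above 16.7 µM, while CLR01 is tolerated through 50 µM. That boundary is poorly established, so I will titrate both using MTT and nuclear counts, accepting doses that retain 90% of vehicle values. I will pair the compounds only where both pass, probably at 5 and 15 µM. Higher CLR01 doses will be compared with vehicle, with cavity dependence marked as untested.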